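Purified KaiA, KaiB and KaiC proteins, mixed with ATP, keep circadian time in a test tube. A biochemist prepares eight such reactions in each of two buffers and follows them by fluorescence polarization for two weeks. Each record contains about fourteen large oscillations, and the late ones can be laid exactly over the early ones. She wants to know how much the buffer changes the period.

Start with any landmark, such as a peak. In cycle n it occurs at t(n) = t₀ + nτ + d(n), where τ is the period and d(n) is an offset set by that cycle's shape. Averaging the intervals between N landmarks cancels the intermediate terms and leaves

estimated period = τ + [d(N) − d(1)]/(N − 1).

With a few faint cycles that change shape, the second term can be large and can differ in sign between peaks, troughs and crossings. That is when several estimators must be compared before a direction is claimed.

Here the cycles superimpose, so d(N) equals d(1) for every landmark and the term vanishes. Any remaining timing noise is divided by about thirteen. All landmarks therefore measure the same τ, as does a fit to the whole curve.

She can use the ordinary analysis. She fits y = c + A·cos(2πt/τ + φ) to each reaction over a common window, compares the two sets of eight periods with Welch's t-test, and reports the mean difference with its confidence interval.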